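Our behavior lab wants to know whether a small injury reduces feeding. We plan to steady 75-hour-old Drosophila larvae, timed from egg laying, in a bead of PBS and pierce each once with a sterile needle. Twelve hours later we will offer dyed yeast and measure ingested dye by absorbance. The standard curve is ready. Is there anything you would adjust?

Your absorbance comes from food swallowed into a working gut. Piercing these pressurized larvae in PBS regularly drives out gut and fat body, so a low reading could simply reflect a damaged intestine. Submerge them in mineral oil for the puncture, which helps keep the organs in place. Chill them on ice for ten minutes, still submerged, before moving them to food. Handle unpierced controls identically, and reject animals with anything protruding. This advice rests on unquantified experience, so check extrusion and overnight survival before starting the feeding assays.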